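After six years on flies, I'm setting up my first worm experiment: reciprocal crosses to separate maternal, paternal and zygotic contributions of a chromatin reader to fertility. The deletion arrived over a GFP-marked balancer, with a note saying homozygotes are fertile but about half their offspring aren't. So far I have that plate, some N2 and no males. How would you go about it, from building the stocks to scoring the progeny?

Make males first. Heat N2 and balanced L4s at 30 °C for five to six hours, then maintain their occasional sons by mating. Outcross the deletion about four times, following it by PCR, rebalance, and introduce fog-2 so mothers cannot self.

The note suggests maternal rescue, so always take homozygous parents from balanced mothers. Cross mutant females to wild-type males for maternal loss, and reverse this for paternal loss. Intercross heterozygotes for zygotic loss, and include all-mutant and all-wild-type crosses. Crossing mutant females to balanced males tests zygotic rescue among siblings.

Set up ten plates per cross at 20 °C, each with one L4 female and four males. Score about 100 daughters blind for empty uteri, mating any fog-2 homozygotes to wild-type males first, since virgins look sterile.

Paternal effects can depend on maternal background. If you see none and your reader binds H3K27me3, try heterozygous mothers feminized with fem-2(ts) at 24 °C, rearing offspring at 15 °C, though this may not sensitize your mutant.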